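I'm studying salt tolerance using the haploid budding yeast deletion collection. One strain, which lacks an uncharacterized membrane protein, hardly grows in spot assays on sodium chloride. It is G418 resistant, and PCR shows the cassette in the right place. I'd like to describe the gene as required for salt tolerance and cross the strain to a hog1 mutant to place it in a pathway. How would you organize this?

Begin by establishing that the deletion causes the sensitivity. Your PCR examines one locus, and collection stocks can pick up mutations or change ploidy. In histone mutant libraries, even strong phenotypes sometimes disappear or become more severe when remade. I can't give you odds for your strain, but testing it is straightforward.

1. Before any cross, compare its DNA profile with haploid and diploid references on a flow cytometer. A stock that has doubled its genome can remain G418 resistant and mate well. The resulting triploid produces dead spores that could resemble lethality with hog1.
2. Delete the gene afresh in a verified haploid, even if the profile looks normal. This is the decisive step. Confirm both junctions and ploidy in several independent transformants, and freeze them immediately.
3. Spot these beside a matched wild type on plain and salt medium.
4. Backcross one and see whether sensitivity travels with the cassette.

If the defect reappears and cosegregates, use a new isolate for the hog1 work. Meanwhile, describe only the collection strain as salt sensitive.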